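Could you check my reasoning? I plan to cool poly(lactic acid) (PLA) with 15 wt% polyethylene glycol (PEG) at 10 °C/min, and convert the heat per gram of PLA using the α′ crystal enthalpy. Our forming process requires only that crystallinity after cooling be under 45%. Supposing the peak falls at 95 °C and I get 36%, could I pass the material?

You are applying a rule from the pure polymer to a mixture, and such transfers can mislead when composition matters. A watering rule for artificial soil, for instance, leaves earthworms too dry in natural soils that hold water more tightly.

Here PEG can produce α crystals below 100 °C, where neat PLA gives α′, and a pre-melting exotherm wouldn't settle which you had. Dividing by 81 instead of 106 J/g would exaggerate crystallinity.

To spoil your decision, though, the error must carry you across the limit, and yours is a ceiling. With α′ you have 36%, with α about 28%, and any mixture lies between. Keep your calculation, state the enthalpy calibration, and pass the material as at most about 36% crystalline. This decision needs no diffraction.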